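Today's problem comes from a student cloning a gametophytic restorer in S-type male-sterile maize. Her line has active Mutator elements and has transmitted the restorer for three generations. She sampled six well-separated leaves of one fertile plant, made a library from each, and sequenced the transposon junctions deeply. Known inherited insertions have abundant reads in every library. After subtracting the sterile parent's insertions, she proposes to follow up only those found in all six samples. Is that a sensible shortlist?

Think about when demanding a perfect match gets you into trouble. In this cytoplasm, only restored pollen works, and knocking out any of many genes can restore it. Each pollination therefore selects for fresh mutations, and a fertile descendant occasionally owes its fertility to a different gene. If these were six siblings, we would allow an absence or so and test the odd plant for a new restorer.

But look at where her DNA came from. All six leaves grew from one zygote. No pollination separates the samples, so pollen selection has had no chance to give them different restorers. Whichever restorer that plant inherited should be in every leaf, and her controls show that inherited insertions are readily detected.

So yes, she should take the intersection of the six lists, just as she proposed. Doing so removes somatic insertions confined to part of the plant, and relaxing the rule would mostly let those back in. She can then design junction primers for the survivors and move on to ordinary cosegregation tests.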